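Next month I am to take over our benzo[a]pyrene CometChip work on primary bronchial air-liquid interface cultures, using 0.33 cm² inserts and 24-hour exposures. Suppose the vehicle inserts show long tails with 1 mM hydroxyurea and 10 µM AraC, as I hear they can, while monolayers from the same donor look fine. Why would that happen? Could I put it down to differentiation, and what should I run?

The rise itself is real: that recipe increases DNA damage in vehicle-treated bronchial cultures at the air-liquid interface. I can't give it a dependable size, and the apparent tolerance of monolayers is less secure.

As for why, the inhibitors might be catching spontaneous repair halfway through, just as they catch the removal of adducts. That is plausible but unproven. I can't pin it on differentiation either, because switching formats also changes the medium, how the inhibitors reach the cells and how I harvest them.

Fortunately, the remedy doesn't wait on the explanation.

First, and above all, I'll make up the basal medium with 0.25 mM hydroxyurea and 2.5 µM AraC and leave it on for the whole exposure. That should put controls at about 20% tail DNA without adding cytotoxicity. Going to zero would defeat the purpose, as benzo[a]pyrene then reads negative.

Second, I'll dose apically in 25 µL of buffered saline with 0.5% DMSO. The response starts near 0.57 µg/cm², which on my inserts is about 0.19 µg, or 7.5 µg/mL in the dosing solution. I shouldn't expect anything clear at 0.23 µg/cm², and 1.14 µg/cm² with inhibitors is cytotoxic.

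Third, each arm gets its own vehicle inserts with matching inhibitors, because even the lower pair leaves high background in some runs.

Fourth, at 24 hours I'll harvest everything the same way, check cytotoxicity, run the alkaline chip and compare each arm with its control.

If I change donor or medium, I'll first titrate around this pair, including no inhibitors, with vehicle and a positive control. I'll want visible damage, no added toxicity and background within the 20–30% ceiling.

I'll describe the cause as unresolved in the protocol and run next month's inserts at quarter strength.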